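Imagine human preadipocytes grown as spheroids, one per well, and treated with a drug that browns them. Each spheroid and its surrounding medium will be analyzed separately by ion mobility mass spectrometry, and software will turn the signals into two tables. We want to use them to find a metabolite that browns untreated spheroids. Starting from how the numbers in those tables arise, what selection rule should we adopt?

Begin with the amount C of a metabolite in the cells:

dC/dt = synthesis + uptake − consumption − export.

Here export includes any escape from the cells. C falls whenever losses exceed gains, even if synthesis is rising. The direction of change therefore reveals neither production nor activity. Indeed, in cultured human preadipocytes, a metabolite can fall inside, rise outside, and reproduce a drug's browning effect when added. The same balance governs spheroids, so we must retain both directions.

Next consider the medium. An amount M in a volume V gives a signal of roughly kM/V, where k is the instrument's response. Software lists the peak only if this exceeds a threshold T. A real increase that stays under T leaves no entry, so we must return to the raw signal.

We still need a way to narrow the list. A drug causes changes connected with browning and changes unconnected with it. A related drug that does not brown reveals changes that can occur without the phenotype, so we favor those it lacks. Support for this criterion comes from just one active metabolite in preadipocyte culture, which is why the procedure finishes with a direct test.

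1. Pick a relative, ideally with the same known target, and confirm that it does not brown the spheroids.
2. Profile spheroids and medium at baseline and after vehicle, drug or relative, starting at 24 hours with six biological replicates.
3. Control the false discovery rate, and eliminate medium ingredients and changes caused by medium alone.
4. Rank first the increases and decreases produced by the drug but not its relative (Tukey test, p < 0.05).
5. Extract those candidates from the raw medium data, including signals below T.
6. Titrate them onto fresh spheroids in that order, measuring viability and scoring browning against vehicle and the drug.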